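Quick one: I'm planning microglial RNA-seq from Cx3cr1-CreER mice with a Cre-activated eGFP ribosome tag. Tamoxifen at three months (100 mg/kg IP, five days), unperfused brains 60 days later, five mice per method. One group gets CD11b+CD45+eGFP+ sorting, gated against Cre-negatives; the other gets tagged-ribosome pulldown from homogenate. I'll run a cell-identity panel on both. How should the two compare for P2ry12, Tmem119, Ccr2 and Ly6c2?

Both preparations should look like microglia, with abundant P2ry12 and Tmem119 and very little Ccr2 or Ly6c2.

What could undo that is the blood left in unperfused brains. Monocytes express Cx3cr1, so tamoxifen will tag some of them. They are also CD11b+CD45+, so tagged monocytes could pass your sort gate as well as contribute ribosomes to the pulldown, bringing Ccr2 and Ly6c2 into both datasets.

For that to happen, though, they would have to be carrying the tag at collection. Ly6C-high monocytes, the main concern for those two transcripts, circulate for roughly a day or two, and Ly6C-low monocytes last from several days to a couple of weeks. They are replenished from marrow stem cells that don't express Cx3cr1 and so essentially escape recombination. Even allowing a week or two for tamoxifen to clear, 60 days covers several rounds of replacement. Microglia are long-lived and renew locally, so they keep the tag. The monocytes in your brains will be almost entirely eGFP-negative, which means the sort excludes them and the antibody has no tag to capture. Any trace of blood RNA sticking nonspecifically to the beads will be far too small to give a monocyte signature.

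The two methods won't give identical normalised counts, because one measures total cellular RNA and the other ribosome-associated RNA with some tissue background. That may shift the exact values, but the gap between the microglial and monocyte markers is much larger than such shifts.

So the straightforward expectation holds, and you don't need to perfuse for this panel. The methods should agree, with P2ry12 and Tmem119 high in both (and strongly enriched over input homogenate in the pulldown), and Ccr2 and Ly6c2 at or near background in both.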